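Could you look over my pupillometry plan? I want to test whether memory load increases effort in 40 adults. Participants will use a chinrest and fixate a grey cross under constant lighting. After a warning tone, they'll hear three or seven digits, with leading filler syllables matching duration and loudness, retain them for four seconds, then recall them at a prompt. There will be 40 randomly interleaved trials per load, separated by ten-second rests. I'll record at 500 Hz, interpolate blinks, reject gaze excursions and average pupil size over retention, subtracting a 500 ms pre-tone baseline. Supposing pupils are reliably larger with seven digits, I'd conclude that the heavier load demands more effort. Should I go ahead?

Pupils respond to light, sound and anticipation as well as effort, so the question is whether anything besides load differs systematically between your conditions. Constant lighting and an unchanging cross make a visual explanation unlikely, while the chinrest and gaze rejection limit apparent size changes from viewing angle. Seven digits would ordinarily mean more sound and a later retention period, but your fillers match duration and loudness. Placing them first also means that both conditions enter retention immediately after a digit.

The fillers do reveal that an easy trial is coming, so participants may relax early. That is itself an adjustment of effort to load, and it cannot affect a baseline taken before the tone in randomly ordered trials. Dilation from the previous trial should largely fade during the ten-second rest, and interleaving prevents any remainder from consistently favouring one condition.

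Speaking seven digits could dilate the pupil more than speaking three, but recall comes after your measurement window. Because the pupil lags by roughly a second, early retention will include some response to encoding, and later retention may include preparation for recall. This would matter if you were claiming to isolate maintenance, whereas your claim concerns the effort demanded by the heavier load, which includes both. Overload can make dilation level off or fall, but seven digits is around the usual adult span, and giving up would tend to shrink your predicted difference. Some extra arousal may accompany the harder trials, though that is a normal part of mobilising effort.

I would go ahead as planned. The risk of a sensory or motor artefact producing the effect looks low, and I am fairly confident that reliably larger pupils with seven digits would support your conclusion that the heavier load demands more effort.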